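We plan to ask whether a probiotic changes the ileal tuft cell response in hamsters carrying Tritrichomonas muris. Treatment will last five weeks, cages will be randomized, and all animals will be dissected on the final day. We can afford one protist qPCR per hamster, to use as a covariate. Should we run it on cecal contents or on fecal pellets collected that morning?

The usual objection to a terminal sample is that it costs animals, but yours are all being dissected anyway. The real choice is between sampling a reservoir and sampling its overflow. Overflow can look constant as the stock runs down, possibly because it carries few of the organisms that hug the lining.

Pellets could therefore hide a probiotic-induced loss of trichomonads, and your adjusted analysis would suggest a direct effect on immunity.

Whether this happens in hamsters is uncertain. In co-infected mice, though, fecal Tritrichomonas copies can stay level through a cecal decline, and the cecal measurement is the one that follows tuft transcripts. Ileal qPCR is undependable there, and cecal succinate can remain elevated as the response fades.

Choose cecal contents, extracting about 150 mg per hamster. Plot ileal transcripts against those copies, and look for a treatment difference at similar burdens before claiming suppression or altered metabolism. Freeze the pellets, so that a later paired comparison can test whether they would have sufficed.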